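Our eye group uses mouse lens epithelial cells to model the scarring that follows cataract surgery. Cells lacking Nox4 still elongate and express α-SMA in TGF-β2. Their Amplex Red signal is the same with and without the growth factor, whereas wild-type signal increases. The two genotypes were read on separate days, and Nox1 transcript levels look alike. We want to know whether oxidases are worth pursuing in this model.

Keep oxidases under consideration until you have completed these steps.

1. Read both genotypes together, treated and untreated, with peroxide standards. Express each result as H₂O₂ / (mg protein × hours). This comparison carries the most weight, because an unresponsive mutant may have a higher baseline than wild type.
2. Measure p22phox, NOXO1, NOXA1 and RAC1 alongside the other oxidases. NOX1 can support that baseline with steady expression while p22phox accumulates, so its transcript cannot rule it out.
3. If mutant output is high, try diphenyleneiodonium near 2.5 µM, reading peroxide at 24 hours and α-SMA at 48 hours. Monitor viability, because other flavoproteins are also inhibited.
4. Transfect the mutant with Nox1 siRNA, which avoids a potentially difficult stable double knockout. Both readouts must drop to implicate NOX1.
5. Repeat with single and paired knockdowns in unedited cells and another line, to distinguish redundancy from adaptation to gene loss.

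Support for this compensation comes from stellate cells and is not consistent between labs. Verify it in lens cells before relying on it.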